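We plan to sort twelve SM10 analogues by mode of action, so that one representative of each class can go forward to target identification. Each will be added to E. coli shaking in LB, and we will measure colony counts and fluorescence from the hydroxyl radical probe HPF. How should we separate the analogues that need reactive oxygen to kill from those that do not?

Most people would sort by dipyridyl rescue. But survival reflects any protection minus any added harm. With SM10, in at least one aerobic E. coli strain, otherwise nonlethal dipyridyl increases killing, HPF fluorescence and DNA breaks. Failed rescue is therefore uninformative unless fluorescence returns to baseline. Outcomes vary across labs and compounds, so check each analogue.

Avoiding that added harm means omitting the chelator and comparing counts and fluorescence with and without oxygen. Group analogues that still kill under verified anoxia, with little fluorescence, as not requiring reactive oxygen.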